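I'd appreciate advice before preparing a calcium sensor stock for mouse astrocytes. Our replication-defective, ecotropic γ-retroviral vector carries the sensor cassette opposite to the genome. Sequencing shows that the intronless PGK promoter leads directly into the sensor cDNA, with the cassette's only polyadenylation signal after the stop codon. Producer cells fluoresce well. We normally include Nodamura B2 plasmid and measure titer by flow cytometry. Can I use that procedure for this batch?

Yes, keep B2 in the mix. It can become a liability when an intron carrying an antisense polyadenylation signal ends the inverted transcript near its start, leaving no double-stranded RNA response to suppress. Your promoter leads straight into the cDNA, so the whole sensor is transcribed and can pair with the vector genome. The fluorescent producers fit that picture. This is the situation in which B2 helps, and removing it would probably cost you titer.

1. Transfect the transfer, packaging, envelope and B2 plasmids in your normal amounts.
2. Change the medium and harvest on your regular schedule.
3. Apply serial dilutions to a known number of mouse cells, keeping an untransduced well to set the gate.
4. Pick a well where fewer than 20% of cells fluoresce. Multiply the positive fraction by the number seeded, then divide by the mL of supernatant added to obtain transducing units per mL.

B2 usually recovers only part of the yield lost to an inverted cassette, so base the astrocyte dose on the titer you measure.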